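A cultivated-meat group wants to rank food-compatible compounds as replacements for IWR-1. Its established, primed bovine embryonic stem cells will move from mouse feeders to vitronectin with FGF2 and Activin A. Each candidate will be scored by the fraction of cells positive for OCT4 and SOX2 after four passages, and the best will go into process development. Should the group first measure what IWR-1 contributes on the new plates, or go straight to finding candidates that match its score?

The usual approach accepts anything that matches IWR-1, but here it could reward an inert compound. Although these cells need the inhibitor on feeders, they can retain both markers without it for four to five passages in the new system.

Let P be the positive fraction with IWR-1, B the fraction with vehicle alone, and C the fraction with a candidate. The inhibitor contributes P − B and the candidate contributes C − B, so:

Replacement activity = (C − B) / (P − B).

Going straight to screening assumes that B is low. If B is close to P, there is no effect to replace and the ratio is meaningless.

Results are mixed across labs, so measure B in this line. Grow adapted cells with and without 2.5 µM IWR-1, each with and without 3 µM CHIR99021, for four to five passages. Expect this WNT activator to remove the markers unless IWR-1 is present.

Take the first option. If withdrawal alone reduces growth or either marker, keep IWR-1 and screen on that readout. Otherwise, omit it for short cultures and rank any substitutes under the CHIR99021 challenge.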